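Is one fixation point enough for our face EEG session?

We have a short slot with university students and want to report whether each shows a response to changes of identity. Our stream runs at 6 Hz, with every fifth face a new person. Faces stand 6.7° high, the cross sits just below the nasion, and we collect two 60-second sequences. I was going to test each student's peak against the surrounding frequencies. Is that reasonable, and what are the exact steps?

Yes, that is reasonable. Short sessions run into trouble when the faces are reduced to about 3°, where the identity signal is weak and even a central cross does not rescue it. Your 6.7° faces are at the size where individual detection flattens out, so enlarging them would gain little. Your cross is also in a sensible place for a single-position test, although its advantage over other places is not firmly established.

You can proceed as you intended.

1. Compute amplitude spectra and look for the response at 6 Hz. This tells you that the visual system followed the stream, while identity discrimination is assessed at 1.2 Hz and its harmonics.
2. Use the spectrum averaged over all students to decide which of those harmonics to keep. Leave out 6 Hz, 12 Hz and so on.
3. In each student's data, add together windows centered on the retained harmonics, and combine the occipitotemporal channels.
4. Get a noise mean and SD from roughly 20 bins flanking the central one. Exclude its immediate neighbors and the two most extreme values.
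5. Work out z = (central amplitude − noise mean)/noise SD, and report a detected response if z is greater than 1.64.

Plan on about six students in seven passing, with some variation depending on your images. Report the others as "not detected in this session." Before concluding that any of them discriminates poorly, invite them back and try the eyes, nose and mouth. Extra recording time should help too.

If you later expand to k positions, p^k is a cautious guide to the fraction who will pass them all, with p near 0.85. Once detection is adequate, you could flag preferences at 2.5 scaled median absolute deviations above a student's median baseline-corrected amplitude, then replicate them. For your present question, the current design will do.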